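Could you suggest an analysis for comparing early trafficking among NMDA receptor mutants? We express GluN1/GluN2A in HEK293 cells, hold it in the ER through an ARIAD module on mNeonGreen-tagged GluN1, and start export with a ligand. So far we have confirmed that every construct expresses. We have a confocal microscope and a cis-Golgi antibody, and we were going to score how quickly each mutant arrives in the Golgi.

A Golgi score needs cargo to build up there. Expect little or no buildup with GluN1/GluN2A, even when export is normal. The more informative quantity is how much reaches the plasma membrane in an hour.

1. Give each mutant 60 minutes with or without 1 µM ligand.
2. Fix in 4% paraformaldehyde for seven minutes. Leaving out detergent, label extracellular mNeonGreen with its antibody and a secondary of another color, then fix again.
3. Calculate (surface stain − background) / native mNeonGreen for 50 or more whole cells per condition, drawn from separate transfections.
4. Scale to released wild type, take logarithms, and test the effects of mutant and ligand.

Unreleased cells should have almost no staining. Remember that delivery also reflects steps after ER exit, including internalization.

Laboratories do not all see the same Golgi behavior, so verify yours. Follow wild-type intensity inside versus outside a GM130 mask alongside GluN1/GluN3A, which should become enriched by 30 minutes. If that control rises while your receptor stays flat yet reaches the surface, keep the surface assay.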